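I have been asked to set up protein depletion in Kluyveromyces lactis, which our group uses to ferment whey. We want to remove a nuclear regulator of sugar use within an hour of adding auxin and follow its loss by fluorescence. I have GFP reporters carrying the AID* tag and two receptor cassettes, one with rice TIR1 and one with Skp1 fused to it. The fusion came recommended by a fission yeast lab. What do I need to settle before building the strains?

My readings will reflect a balance between synthesis and destruction. TIR1 joins a ubiquitin ligase through Skp1, and auxin helps it bind the tag. Some destruction happens without auxin, so the receptor affects both the starting level and the later fall.

I would have expected tethered Skp1 to speed things up, as it should aid assembly and it helps in fission yeast. But in S. cerevisiae it can weaken degradation. At moderate expression, plain TIR1 clears a nuclear reporter in roughly twenty minutes at the cost of about a third of the baseline. The fusion preserves the baseline but needs around two hours. That evidence is narrow and the mechanism unknown, so I cannot assume either ranking for K. lactis. I need to do the following.

1. I will express both receptors from the same medium-strength promoter, because strong expression encourages leak.
2. I will tag a dispensable terminus and consider a Cup1 cap on the degron's outer end, which can reduce basal loss.
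3. I will make the identical tagged strain without a receptor. From background-subtracted fluorescence without auxin, I will calculate leak = 1 − F(receptor)/F(no receptor).
4. I will add 1 mM NAA in early log phase, checking that this species tolerates it, and follow F(t)/F(0). The receptor-free strain gets NAA too, since treatment alone can dim the signal.
5. I will sample every few minutes at first and continue for several hours, as cytosolic reporters may clear later.
6. I will compare tagged and untagged regulator strains without auxin, because good growth does not prove the tag harmless.
7. If this reaches production, I will try induction both before and after any diauxic shift.

Then I will keep the least leaky design that meets my one-hour deadline, whichever receptor it contains.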